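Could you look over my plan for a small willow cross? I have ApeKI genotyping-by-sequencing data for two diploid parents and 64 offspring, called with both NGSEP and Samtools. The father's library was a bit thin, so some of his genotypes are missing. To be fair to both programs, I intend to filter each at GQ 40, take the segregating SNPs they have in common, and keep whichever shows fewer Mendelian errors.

I would change two things. GQ 40 means different things in different programs, and intersecting the files hides the main damage from heterozygote overcalling, which is false SNPs at invariant sites.

Work on each full file, minus stray or badly sequenced offspring, repeats and fixed alternative sites. At several GQ cutoffs, retain sites about 80% complete or better. Among called plants, calculate the heterozygous fraction (Ho) and minor allele frequency (MAF). These classify sites even where the father is missing.

Below Ho 0.2, assume AA×AA and score all minor-allele carriers as errors. This is the tally your plan lacks. Between 0.2 and 0.8, score minor-allele homozygotes and inconsistent parents if MAF ≤0.37 (AA×Aa), and otherwise score homozygous parents (Aa×Aa). Above 0.8 (AA×aa), score homozygous offspring and heterozygous parents.

Graph invariant-site and middle-class errors separately against the number of middle-class calls, and choose where those numbers match. Graph AA×aa errors against their own class's calls. When mapping, require consistent parents and widen the usual Ho window of 0.4–0.6, since your family is small.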